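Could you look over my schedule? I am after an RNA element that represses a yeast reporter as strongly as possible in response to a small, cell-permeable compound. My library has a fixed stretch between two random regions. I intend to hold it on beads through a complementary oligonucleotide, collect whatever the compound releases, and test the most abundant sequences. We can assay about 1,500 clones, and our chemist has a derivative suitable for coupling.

Give half the library to a second selection on resin carrying that derivative. Your beads favour switching, but only among RNAs whose fixed stretch is free to pair. Those that build it into their fold are lost, and the best repressor could be among them.

On the beads, do roughly seven rounds with five-minute elutions at 100 µM compound, stopping after two clear rises in recovery. On the resin, do roughly ten: preclear on blank resin, bind, wash with twelve column volumes and elute at 500 µM. Wash harder once enrichment appears, and freeze every round.

Clone bead rounds five and seven and resin rounds six, eight and ten. Presort for expression, then assay 100 clones from each, scoring normalised untreated signal over treated signal.

Most importantly, once bead hits recur, put your remaining thousand assays into the late resin pools, even if nearly everything there looks dead. Keep outliers regardless of read count, retransform them and tune their closing stems. The payoff is poorly documented, so compare the winners from both arms directly.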